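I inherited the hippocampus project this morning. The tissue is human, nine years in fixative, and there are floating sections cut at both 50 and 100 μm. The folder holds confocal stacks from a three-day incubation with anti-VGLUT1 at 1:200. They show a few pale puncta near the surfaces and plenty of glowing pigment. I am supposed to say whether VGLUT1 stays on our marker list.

I can't reject it yet, since poor penetration could look just like lost epitope. That glow masks dim puncta, so I'll first give unstained sections 18–24 hours of ultraviolet light. I'll keep 1:200, skip retrieval and clearing, and swap in newly mixed primary every 72 hours. My 50 μm sections get two rounds altogether, or three if needed. The 100 μm ones get three, followed by two of secondary. Renewal often recovers such staining, though the evidence is largely descriptive, so I'll compare their centers with neighboring sections incubated once before deciding.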